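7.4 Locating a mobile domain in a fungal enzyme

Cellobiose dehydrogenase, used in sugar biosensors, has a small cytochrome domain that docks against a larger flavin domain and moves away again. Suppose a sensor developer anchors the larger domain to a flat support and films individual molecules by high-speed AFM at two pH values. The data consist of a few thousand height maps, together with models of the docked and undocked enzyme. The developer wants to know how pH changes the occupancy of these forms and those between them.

A height map is assembled one line at a time, and an anchored enzyme fidgets throughout. Its recorded silhouette therefore belongs to no single pose. Matching static templates gives these unreliable edge pixels the same weight as pixels over the cytochrome domain, so the best score may go to the wrong conformation. An accurate tip model and tight tilt limits leave this problem intact. The remedy is to put the fidgeting into training data.

Begin with molecular dynamics launched along the docking path. Group the snapshots into states, seeking internal RMSDs below 2 Å and separations above 3 Å. Render thousands of different snapshots as clean images at the experimental pixel size, varying location, plausible orientation, tip radius from 1 to 3 nm and half-angle from 5° to 30°.

Next comes the decisive operation. Render each image again, displacing the molecule afresh from its initial pose for every line. Use Gaussian standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, with respective ceilings of 1.2 nm, 5° and 10°, and add 0–0.3 nm white noise. Increase the motion until the simulations span the real raggedness. Be generous, since distortion far beyond the training range can leave around half the assignments wrong.

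Train a vision transformer, equipped with a state classifier and denoising decoder, on a million or more min–max-scaled images. This takes a few GPU-days, using

loss = 100 × mean squared error against the clean image + classification cross-entropy.

Finally, classify real frames after zeroing the background, centering and cropping. Recover orientation by fitting just the selected state's central structure to the denoised output.

Support for this procedure is mostly simulated and probably optimistic. Evaluate it on distorted images from unused trajectories, combining states it cannot separate. For real frames, confirm preserved shapes, attention on the cytochrome domain, sensible tilts and agreement with solution measurements. Docking within a frame and deformation by the tip are not modeled.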